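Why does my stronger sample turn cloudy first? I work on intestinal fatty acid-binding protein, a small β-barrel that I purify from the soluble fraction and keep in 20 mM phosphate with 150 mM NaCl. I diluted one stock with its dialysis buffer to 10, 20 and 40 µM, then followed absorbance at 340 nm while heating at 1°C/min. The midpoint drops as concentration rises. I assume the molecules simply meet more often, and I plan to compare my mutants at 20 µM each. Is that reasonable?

Yes, both your reading and your plan are reasonable. With more protein present, partly unfolded molecules find partners sooner, so visible aggregates appear earlier in the ramp.

That expectation can fail for membrane barrels held in micelles. If detergent rises along with protein, its protection can outweigh the extra protein and push the midpoint upward at an identical ratio. Your barrel is soluble and sits in phosphate and salt. Diluting it with dialysis buffer changes only the protein concentration, so you have no detergent effect to separate out.

The ordinary procedure will do.

1. Dialyze the wild type and mutants against the same buffer, and spin out any existing particles.
2. Measure each concentration at 280 nm with the appropriate extinction coefficient, and adjust to 20 µM. Make sure your existing trace at that concentration reaches a plateau.
3. Confirm by circular dichroism that each mutant starts out folded.
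4. Heat equal volumes at 1°C/min in capped cuvettes, subtracting a buffer blank. Keep that rate throughout, since a faster ramp tends to delay clouding to a higher temperature.
5. Fit the rise with A(T) = A0 + ΔA/[1 + exp((Tm − T)/w)], which gives the baseline A0, height ΔA, midpoint Tm and width w. If a mutant never clouds, report that no transition was detected.
6. Repeat with independent preparations, including the wild type in each session, and give each shift in Tm with its uncertainty.

A reproducibly lower midpoint then means that the mutant aggregates more readily under these conditions. State the buffer, concentration and ramp alongside the values, and avoid presenting them as equilibrium melting temperatures, since the aggregation is generally irreversible.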